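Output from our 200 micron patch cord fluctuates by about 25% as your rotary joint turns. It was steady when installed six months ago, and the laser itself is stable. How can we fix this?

The likeliest cause is a dirty or damaged fibre end at the rotary joint, followed by a worn bearing that has shifted its alignment. A 25% swing is well above the few percent expected, and cleaning is the first thing to try.

Set up a power meter at the cord tip with low, continuous output. Turn the joint slowly, noting the minimum and maximum over a full revolution, and repeat after each step below. Switch the laser off before disconnecting or inspecting anything.

- Clean the connectors on both sides of the joint with a fibre cleaner or a lint-free wipe and isopropanol. Inspect them with a fibre scope, and replace any cord with a chipped or burnt core. Reseat each connector with its key fully in the slot, since a loose one wobbles as it turns.
- Hold the joint still and gently flex each cord, especially near the boots. If power changes, the fibre is probably cracked from twisting or chewing. Confirm by swapping in a good cord with the same core size and numerical aperture.
- With clean, good cords attached, turn the joint again. Dips at the same angle on every revolution, especially with roughness or play, point to internal wear or misalignment. That needs repair or replacement. Don't open or oil it, and request a warranty assessment with the serial number, purchase date and your readings.

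If either cord has been changed since installation, check its specification too. Where the joint accepts separate cords, a smaller input core, such as 100 microns feeding your 200, makes coupling more tolerant of misalignment and may keep you running.

In the meantime, you can bypass the joint for short, supervised sessions with a long, slack cord, untwisting it between animals. Reset the power at the tip, because it will be higher without the joint. Once it's fixed, keep unused ports capped and support the cord so it doesn't pull sideways on the bearing.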